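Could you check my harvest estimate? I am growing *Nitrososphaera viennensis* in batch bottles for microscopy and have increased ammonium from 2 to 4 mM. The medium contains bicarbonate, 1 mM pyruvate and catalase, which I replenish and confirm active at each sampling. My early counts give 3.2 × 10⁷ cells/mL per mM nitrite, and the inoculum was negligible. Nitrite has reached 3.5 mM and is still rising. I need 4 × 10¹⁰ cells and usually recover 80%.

Nitrite overstates biomass when cells depend on pyruvate for peroxide removal and exhaust it, which is why such cultures get at least half as much pyruvate as ammonium. Your bottles contain active catalase, which removes peroxide regardless of the pyruvate left. You can keep your medium and use the ordinary conversion.

Multiply 3.5 mM by your yield to get about 1.1 × 10⁸ cells/mL. At 80% recovery, each milliliter delivers about 9 × 10⁷ cells. Spin down roughly 450 mL and proceed with your microscopy.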